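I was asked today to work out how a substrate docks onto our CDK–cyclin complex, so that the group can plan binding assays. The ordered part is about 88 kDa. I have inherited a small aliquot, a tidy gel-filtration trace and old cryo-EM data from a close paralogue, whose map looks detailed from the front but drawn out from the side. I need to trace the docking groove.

I must get varied orientations into the ice from the first session. The paralogue probably lay on one face, and plain buffer risks repeating that, with tilting only a partial rescue.

I will order the lysine-rich 21-residue additive resembling cyclin B1's amino terminus and use 200 µM with 0.4 mg/mL complex. Since it has little track record, I will also freeze without it. At least 500 movies each, refined in 3D, should show whether coverage is broad and density unstreaked before I commit. I must also check that any groove density is substrate, because it could be the additive.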